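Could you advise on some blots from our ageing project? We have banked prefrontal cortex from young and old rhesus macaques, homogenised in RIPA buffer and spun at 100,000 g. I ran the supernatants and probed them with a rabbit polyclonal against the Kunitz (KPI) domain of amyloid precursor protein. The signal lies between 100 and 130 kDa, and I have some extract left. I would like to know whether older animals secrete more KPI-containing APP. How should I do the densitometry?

Assign the bands before summing anything. In human cortex, anti-KPI can detect a band near 100 kDa, possibly immature APP or APLP2, that sAPPα and sAPPβ antibodies miss. That evidence is limited, so check your macaques. Probe spare extract with anti-KPI and macaque-reactive, cleavage-specific antibodies, then box only the KPI band aligning with their upper signals. Record any lower band separately.

Report the normalised value as pooled APP-KPI. RIPA keeps full-length APP in the supernatant, and it can run in that same band. To claim increased secretion, you need a rise in the upper sAPPα or sAPPβ band.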